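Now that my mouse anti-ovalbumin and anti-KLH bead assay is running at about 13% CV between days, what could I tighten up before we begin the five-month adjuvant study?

A between-day CV of 13% is good for a bead serology assay and small beside the usual variation between mice, so I'd keep the protocol and concentrate on holding it steady for five months.

The biggest gain comes from freezing the sera and running the definitive comparison together at the end. Keep each mouse's time course on one plate and spread the adjuvant groups across plates, so day effects can't masquerade as treatment effects.

Make single-use aliquots of a pooled immune serum now and store them at -80°C. Run an eight-point, threefold curve on every plate, with separate high, low and naive controls, and report relative units. Agree on rerun rules beforehand, such as positive controls falling more than 25 to 30% from target.

Reserve one lot of each antigen, coupled bead and detection antibody, with about 30% spare. Coupled antigens can change over months at 4°C, so if your beads are magnetic, freeze single-use aliquots in their storage buffer at -80°C straight after coupling. Tolerance may vary by protein, so check that a thawed aliquot matches unfrozen beads the next day. Store the bead regions separately in the dark and mix them on the day. Chart the reference's raw MFI too, since normalization can hide ageing beads. If you have to change lots, bridge them with about 20 sera.

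Finally, try a strongly boosted serum before you start. A good adjuvant can raise titres a hundredfold, so you may need dilutions of 1:1,000, 1:10,000 and 1:100,000 to stay on the curve, with 1:100 for early bleeds.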